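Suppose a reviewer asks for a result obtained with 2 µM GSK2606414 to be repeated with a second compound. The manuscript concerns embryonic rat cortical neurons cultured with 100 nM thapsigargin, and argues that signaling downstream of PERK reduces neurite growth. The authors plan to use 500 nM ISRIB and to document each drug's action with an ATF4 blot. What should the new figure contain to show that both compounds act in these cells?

The customary proof is a weaker ATF4 band with each drug, but this assumes that ATF4 falls whenever the pathway is inhibited. Tracing the signal shows where that assumption enters.

Thapsigargin activates PERK, which phosphorylates eIF2α, which in turn inhibits eIF2B. Two things follow: general translation declines and ATF4 accumulates. GSK2606414 acts on PERK, whereas ISRIB acts on eIF2B. A blot samples only one of the two consequences, so it can speak for the other only if they move together.

In these neurons, at these doses, they separate. Both drugs restore translation partly and about equally, but only the PERK inhibitor strongly suppresses ATF4. With ISRIB, for reasons that remain unknown, induction is almost undiminished. A strong band is thus compatible with either an active or an inactive drug, and distinguishing them requires measuring translation. Because laboratories report different outcomes, the authors should establish both responses in their own cultures.

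The design follows from this reasoning.

1. Recovery needs a baseline and a stressed reference, so include vehicle, thapsigargin, and thapsigargin with each inhibitor.
2. Synthesis is a rate, so use a pulse. Treat for five hours, supply 50 µM homopropargylglycine in methionine-free medium for 30 minutes, and image single neurons after click detection.
3. A lysate combines cell types, so read ATF4 in the nuclei of MAP2-stained neurons, in sister wells fixed at six hours.
4. The outputs can diverge, so compare each separately with thapsigargin alone. Even a partial gain in synthesis demonstrates ISRIB activity despite sustained ATF4.

If that divergence appears, ISRIB reproduces the PERK inhibitor's effect on translation without reproducing its removal of ATF4, and the neurite results must be read accordingly. The authors should show both outputs for both drugs and tell the reviewer which effect the second compound repeats.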